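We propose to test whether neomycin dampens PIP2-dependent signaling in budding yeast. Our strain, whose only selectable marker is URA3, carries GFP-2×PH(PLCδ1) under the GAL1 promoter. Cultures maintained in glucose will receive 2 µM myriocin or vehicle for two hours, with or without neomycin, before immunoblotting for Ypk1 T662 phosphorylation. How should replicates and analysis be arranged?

The obvious concern is neomycin cross-resistance from kanMX, but this strain lacks that marker.

A subtler one is that the strain encodes a second binder of the drug's target, and sharing a limited supply can blunt a response. Crowded iron-starved plants, for example, yellow less, probably because each gets less of the manganese and zinc that aggravate yellowing. In imaging experiments, this PH probe probably shields PIP2 and so conceals neomycin's binding. To compete, however, the protein must be present, and glucose represses GAL1. These cultures will contain essentially none.

An ordinary design will therefore do. Split each of at least three independent cultures among the four treatments, and run each set on one blot. Normalize phosphorylated to total Ypk1, then test whether neomycin reduces the myriocin-induced rise, treating culture as a block.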